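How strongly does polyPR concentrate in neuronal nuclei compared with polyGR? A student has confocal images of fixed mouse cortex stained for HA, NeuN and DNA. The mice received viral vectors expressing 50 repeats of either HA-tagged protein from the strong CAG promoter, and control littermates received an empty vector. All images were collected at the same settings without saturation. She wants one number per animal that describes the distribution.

Calculate the background-corrected nuclear-to-cytoplasmic HA ratio directly from these images. PolyPR can escape both tag and repeat antibodies when hundreds of repeats are expressed from an endogenous promoter. These mice overexpress 50 repeats, a form that can be stained, so transcript and denatured-lysate assays need not come first.

The ratio follows from how the image forms. Mean intensity in a compartment is approximately I = B + kC, where B is background, C is protein concentration and k combines labeling efficiency with detector gain. Subtracting B leaves kC. If k is similar in both compartments, division cancels it:

R = (I_nucleus − B_nucleus) / (I_cytoplasm − B_cytoplasm).

Outline nuclei with the DNA stain and the surrounding cell bodies with NeuN. Estimate each background from the matching compartment in empty-vector mice. Calculate R for transduced neurons, take each animal's median, and compare groups with animals as replicates.

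Values above one indicate nuclear enrichment, which is expected for this polyPR. If cytoplasmic signal approaches background, R becomes unstable, so report the nuclear fraction of total corrected signal for both groups.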